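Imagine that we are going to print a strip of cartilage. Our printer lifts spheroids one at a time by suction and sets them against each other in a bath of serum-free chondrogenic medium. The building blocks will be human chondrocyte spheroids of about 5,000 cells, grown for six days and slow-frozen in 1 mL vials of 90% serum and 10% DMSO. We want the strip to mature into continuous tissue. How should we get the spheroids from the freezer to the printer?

Take them through three serum washes before they touch the bath. First, warm all your solutions to 37 °C and thaw the vial at that temperature. Second, wash its contents in 10 mL of medium with 90% fetal bovine serum and no DMSO. Third, give the spheroids five minutes in 50% serum. Fourth, give them five minutes in 10%. Finally, wash them into serum-free chondrogenic medium and load the printer.

You will be tempted to empty the vial into the bath. Do that and you kill cells on the outside of each spheroid, exactly where it must meet its neighbour. Overall viability will still look respectable, and the strip will even fuse. But stain it with Alcian blue and you will find weaker colour throughout, with glycosaminoglycan-poor seams that further culture does not remodel. Freezing in a serum-free solution such as CS10 won't spare you either.

Where do those seams come from? My bet is on the dead surface cells, buried at each contact. And why did they die? Could a sudden fall in outside protein burst their membranes, or could DMSO be staying behind and poisoning them? I would guess at one of those two, though I couldn't choose between them. The washes reduce the damage, giving you nearly every cell alive and better matrix. Don't be alarmed if early metabolism still trails that of fresh spheroids.

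Now check your work. Image some spheroids by confocal live/dead staining, with an ethanol-killed control, and look at the rims. Resazurin alone won't do, since dead cells and sluggish cells both lower the signal. Mature the strip at 2% oxygen, because 20% makes pale joints even from fresh material. On day fourteen, compare its joints with a strip printed from never-frozen spheroids. And when you book the printer, put the washes on the schedule first.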